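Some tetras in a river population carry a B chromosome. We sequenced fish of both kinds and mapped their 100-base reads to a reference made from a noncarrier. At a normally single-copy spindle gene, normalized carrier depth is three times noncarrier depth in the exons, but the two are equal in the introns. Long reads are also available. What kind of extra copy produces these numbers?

Suppose n extra copies join the usual two, and their reads align with relative efficiency f. The depth ratio is R = (2 + nf)/2.

Conserved exons have f near one, so n ≈ 2R − 2 = 4. Introns give R = 1 whenever nf = 0, whether they are absent or too divergent to align. Depth therefore cannot establish retrotransposition.

Long reads can anchor divergent introns, so align them genomically and look for excess, variant-rich intronic coverage. That alignment can miss retrocopies, so separately realign candidates, including clipped and unmapped reads, with splice-aware GMAP to find directly joined exons.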